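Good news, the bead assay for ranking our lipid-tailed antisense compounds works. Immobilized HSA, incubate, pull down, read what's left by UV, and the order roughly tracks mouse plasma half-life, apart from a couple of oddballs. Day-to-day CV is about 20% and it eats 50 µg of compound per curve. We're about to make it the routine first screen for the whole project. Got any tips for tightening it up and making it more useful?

I'd replace the UV readout and add a reference compound to every plate. Measuring depletion by UV is probably behind both the compound consumption and much of the scatter.

1. Read the supernatant with OliGreen or SYBR Gold. Using 50 µL at 100 nM takes about 30 ng per well, or roughly 1 µg per duplicate curve. Give each compound its own standard curve in bead supernatant, since chemistry affects the signal.

2. Hold compound constant and titrate the beads over about eight points, topping up with blocked blank beads. Rank on the amount giving 50% depletion, and treat that as relative affinity.

3. Report results as a ratio to the reference. Include a tail-free oligo, blank beads and no beads to expose backbone binding and sticking. Low-binding plates help at these concentrations.

4. Standardize bead handling. Reserve one large lot made with fatty-acid-free HSA, prewash to remove leached protein, and keep the slurry mixing while dispensing. Start with an hour in PBS at a fixed temperature, confirm that two hours gives the same answer, and sample without washing.

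5. Run a subset on mouse albumin, since you are comparing human protein with mouse half-lives.

6. Follow up the oddballs. Binding to blank beads suggests stickiness or aggregation, plasma incubation with LC-MS reveals linker cleavage or degradation, and size exclusion in plasma shows lipoprotein binding. If those don't explain them, compare binding in whole and albumin-depleted plasma, since phosphorothioates also bind other proteins that can elute with albumin. The oddballs may be your most informative compounds.

Before rollout, run six to eight compounds spanning the range on three days. At a 20% CV, single results less than about twofold apart are best treated as ties. Advance a spread of affinities too, because the tightest binder won't necessarily give the best knockdown.

If throughput becomes limiting, try competition fluorescence polarization with one labelled lipid oligo and soluble albumin. It removes bead handling and suits 384-well plates, though it only sees compounds that compete with the probe. Keep SPR for confirming finalists.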